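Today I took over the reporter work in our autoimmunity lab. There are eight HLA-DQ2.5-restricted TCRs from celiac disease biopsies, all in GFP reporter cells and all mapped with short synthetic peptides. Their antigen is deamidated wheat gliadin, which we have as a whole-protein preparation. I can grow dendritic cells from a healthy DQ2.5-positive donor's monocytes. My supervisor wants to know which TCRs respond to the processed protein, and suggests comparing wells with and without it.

A well with no added protein is antigen-free only if the cells in it have no supply of their own. Dendritic cells can load class II molecules with peptides from proteins they make. For a ubiquitous self antigen, that can activate a true responder at baseline and flatten its fold change, which is when blockade of unloaded cells and a comparison with weaker presenters become necessary.

Celiac disease is autoimmune, but these particular receptors see wheat. Cultured human dendritic cells do not express gliadin, so my supervisor's comparison will answer the question, and one presenter type is enough.

First I will split the dendritic cells, give one portion a dilution series of deamidated gliadin and give the other only its solvent. Both will mature overnight with LPS. After washing, I will combine 50,000 dendritic cells with 50,000 reporters per well, in triplicate, and measure GFP by flow cytometry after another night.

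Each line also needs a well without presenters, to reveal tonic activity, and one with its deamidated peptide, to show that the reporter and the donor's HLA work together. An irrelevant TCR will reveal nonspecific effects of the preparation. On gliadin-loaded cells, I will compare HLA-DQ blocking antibody with its isotype, both at 10 µg/mL.

My score is the percentage of GFP-positive reporters with gliadin minus the percentage without it. I will fix the threshold from the triplicate variation and the irrelevant TCR, and call a line positive when its rise exceeds that threshold and is blocked by anti-DQ.

If a quiet line responds to peptide alone while the same loaded cells activate its neighbors, I will record its epitope as poorly generated from this preparation. Should an unloaded well be bright, I will look into tonic signaling, alloreactivity, cross-reactivity or carryover, since the presenters cannot have made gliadin.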